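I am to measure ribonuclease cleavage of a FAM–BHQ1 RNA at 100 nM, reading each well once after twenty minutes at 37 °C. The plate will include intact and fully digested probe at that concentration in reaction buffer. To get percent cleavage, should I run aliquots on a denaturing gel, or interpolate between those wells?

Bleaching is the obvious worry, but a single read makes it negligible.

I would be converting signal with a reference, which misleads if reference and sample differ in the property it relies on. A watering rule for artificial soil leaves earthworms too dry in natural soils, whose fine pores grip water harder. Likewise, BHQ1 can lose most of its quenching in a denaturing gel, probably through chemical modification, so a solution factor applied to bands can greatly understate cleavage.

That requires calibrating in one setting and measuring in another. My standards and samples share a plate, buffer, temperature and concentration, and none undergoes electrophoresis. Solution quenching is exactly what I need to account for.

I'll interpolate: subtract the intact signal from each reading, divide by the difference between digested and intact signals, and multiply by 100.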